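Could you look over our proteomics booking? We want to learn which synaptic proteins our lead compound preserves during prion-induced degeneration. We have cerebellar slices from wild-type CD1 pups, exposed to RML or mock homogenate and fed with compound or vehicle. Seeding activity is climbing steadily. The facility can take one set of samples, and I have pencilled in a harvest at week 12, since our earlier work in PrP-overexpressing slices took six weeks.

Most people would double the overexpressor schedule, but at week 12 there will probably be little loss to prevent. Wild-type slices can keep roughly the living mouse's pace: prions plateau around week 11, while neuronal and synaptic loss becomes detectable around week 20. Healthy cultures can last 24 weeks, so move the booking to day 168. Stain sister slices for Rbfox3 and Syn1 on days 140 and 168, because this timing rests on limited evidence. Submit samples only if infected vehicle slices have lost signal against mocks of the same age.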